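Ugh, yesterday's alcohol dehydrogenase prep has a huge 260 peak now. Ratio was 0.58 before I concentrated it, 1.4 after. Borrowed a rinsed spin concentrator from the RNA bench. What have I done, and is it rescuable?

You've most likely picked up RNA from the concentrator, and the prep is probably rescuable. Concentration alone shouldn't raise the ratio like that, and RNA absorbs so strongly that a modest amount swamps the protein.

First, reread against the right buffer and check activity. Then spin a little through a new concentrator and scan the filtrate.

- If the 260 signal is retained, it's probably RNA. Load onto a Q column at pH 8 in low salt and run a gradient to 1 M NaCl. Most proteins elute or flow through well ahead of RNA.
- If it passes through, it's something small, such as nucleotides or NAD from a buffer top-up. Desalting or dialysis will remove it.

Without a Q column, rebind the enzyme to its affinity resin if it's tagged and wash with 0.5 to 1 M NaCl. Failing that, digest with Benzonase at about 25 U/mL with 2 mM MgCl2 for an hour, then gel filter. Avoid EDTA, which can strip zinc from the enzyme.

You're done when the ratio is near 0.6 and specific activity is back to its earlier value. Use Bradford meanwhile, because A280 will overestimate the protein. Ask what was last in that concentrator, and don't return it to the RNA bench, since your prep may have left RNases in it.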